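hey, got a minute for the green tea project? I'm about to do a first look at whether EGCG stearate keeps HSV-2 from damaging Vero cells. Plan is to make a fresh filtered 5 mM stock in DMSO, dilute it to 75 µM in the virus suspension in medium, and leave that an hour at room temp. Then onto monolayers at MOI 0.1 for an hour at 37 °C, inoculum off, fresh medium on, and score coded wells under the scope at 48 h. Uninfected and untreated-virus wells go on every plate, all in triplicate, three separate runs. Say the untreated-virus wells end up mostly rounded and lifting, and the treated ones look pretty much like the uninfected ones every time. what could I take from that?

Diluting a 5 mM stock to 75 µM leaves 1.5% DMSO, which the untreated virus does not receive. Since HSV-2 is enveloped, the solvent deserves consideration. However, infection at MOI 0.1 spreads through several rounds in 48 hours, so even a twofold loss of infectivity would leave obvious damage. Normal-looking monolayers would need a reduction of roughly a hundredfold or more. HSV tolerates this much DMSO well, as do Vero cells for an hour, so the solvent is a very unlikely explanation. Matched vehicle is easy to add, but should look like untreated virus.

Preincubating virus and then removing the inoculum is an approach best suited to water-soluble agents, relying on the compound dispersing in medium and leaving with the liquid. The stearate chain makes this compound less soluble and more likely to associate with membranes. It may form aggregates, making 75 µM a nominal concentration, and some may remain on the cells. Poor delivery would tend to hide protection, while activity from aggregates or retained compound would still be protection by the preparation. These properties therefore limit claims about potency and mechanism without undermining the question being asked. Gross toxicity is also a poor explanation, since it would produce rounding and detachment rather than healthy-looking monolayers.

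The result would support the conclusion that EGCG stearate, at a nominal 75 µM during virus pretreatment and adsorption, reproducibly protects Vero cells from visible HSV-2 damage through 48 hours. Reduced initial infection, through an effect on virions or their attachment and entry, is the likeliest explanation, although the cells were exposed too. It would not establish complete inactivation or an ability to treat an existing infection. That is a sound positive first look, and a dose series with plaque counts or virus yields would put a size on it.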